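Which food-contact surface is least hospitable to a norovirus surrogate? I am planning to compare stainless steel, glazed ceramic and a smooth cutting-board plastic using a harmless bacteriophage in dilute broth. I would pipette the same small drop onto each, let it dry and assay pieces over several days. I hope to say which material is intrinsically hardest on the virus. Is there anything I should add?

Record the area each drop wets, report infectious units per area, and try equalizing that density on two materials before calling any difference intrinsic.

On plain glass, density determines how long purified feline calicivirus or influenza virus can be detected. On coated glass without antivirals, in cool, damp air, the same drop lasts roughly a fifth to a tenth as long at a 20° contact angle as at 60°. Among the explanations, thinner coverage is the favorite for a share of about twofold, while faster drying, surface chemistry and poorer recovery are contenders for what is left. Your phage, broth and materials go beyond those conditions, and the plastic may well exceed 60°, so look for the effect without borrowing the numbers.

1. Photograph drops of your actual inoculum beside a scale on each surface, and time their drying.
2. Work out density as concentration × volume / wetted area. If the areas are close, carry on with identical drops.
3. If they differ, choose the most and least wettable surfaces and run identical and matched drops side by side. For matching, use concentration = target density × footprint / drop volume. Supposing footprints of 3 and 7 mm², a target of 10⁴ units/mm² would need 3 × 10⁴ and 7 × 10⁴ units. Changing concentration will not make them dry together.
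4. Elute a few pieces just after drying to compare recovery. Phage that clings to a surface is otherwise easily mistaken for dead phage.
5. Hold temperature and humidity steady, and sample from deposition until the phage is undetectable.
6. Fit log titer against log time, leaving out time zero, and estimate the time to a common detection limit with confidence intervals.

If matching shrinks the difference, extend it to the third surface and present both comparisons. Where a difference persists with equal recovery, describe it as an effect of the material or its drying rate.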